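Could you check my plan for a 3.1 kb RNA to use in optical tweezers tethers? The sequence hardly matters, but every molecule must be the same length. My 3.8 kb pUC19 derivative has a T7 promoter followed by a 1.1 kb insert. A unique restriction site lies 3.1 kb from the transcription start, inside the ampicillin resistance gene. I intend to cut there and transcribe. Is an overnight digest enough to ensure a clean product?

Change the template first. Your transcript takes 2 kb from the backbone and so runs through the pUC replication origin, which can act as an unannotated T7 terminator. Roughly half the polymerases may stop there, however complete the digest.

1. Measure from the transcription start, in the direction of transcription, to the origin's near edge. That is your maximum usable length, even if software finds no terminator.
2. Clone in enough DNA before the origin to cover the shortfall. If the edge is at 1.5 kb, you need at least 1.6 kb more.
3. Choose a new cut or reverse primer at 3.1 kb, now ahead of the origin.
4. Confirm that the template has only one T7 promoter.
5. Run a small, DNase-treated reaction on a denaturing gel, because the added DNA could have its own stops.

The exact stopping site is not established, and the loss may vary with origin orientation and reaction conditions. Running RNA from your present template alongside will show yours. If you cannot reclone, gel-purify the 3.1 kb band and allow for the lower yield.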